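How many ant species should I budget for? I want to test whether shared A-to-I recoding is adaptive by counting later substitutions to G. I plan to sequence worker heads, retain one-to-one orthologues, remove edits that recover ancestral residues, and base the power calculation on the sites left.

Your calculation inherits an exclusion based on history. Excluding cases for a property that both hypotheses predict shrinks a sample without separating the hypotheses. Recovering an old residue shows that G used to be tolerated, as expected under either adaptation or compensation. You may pay for extra species while throwing away informative sites.

Budget around all sites, using pilot counts to bound how many would favour G if editing had no value of its own. Among N recoding sites edited above 10%, at least N − S × Nw/Sw would do so. Here S counts strong synonymous sites, and Nw/Sw is the recoding-to-synonymous ratio below 5%, assumed to be the ceiling for sites favouring A. Simulate the G class substituting at the synonymous background rate and the rest at the nonsynonymous rate, then choose paths long enough to reveal a deficit. Overlapping paths are not replicates.

Cephalopod analyses reach opposing answers on replacement, so include enough ants to check alternative species sets and ancestral editing rules independently.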